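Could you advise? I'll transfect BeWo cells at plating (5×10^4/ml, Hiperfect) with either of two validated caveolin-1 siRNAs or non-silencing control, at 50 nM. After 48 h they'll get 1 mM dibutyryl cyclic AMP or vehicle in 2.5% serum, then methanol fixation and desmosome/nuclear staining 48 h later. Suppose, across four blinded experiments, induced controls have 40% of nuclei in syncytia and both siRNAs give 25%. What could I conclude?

Your result depends first on the siRNA keeping caveolin-1 low while the cells fuse. Each division dilutes the duplex, and some is degraded, so protein could begin returning by 96 hours. However, silencing from a 50 nM transfection commonly lasts four days or more, protein recovery lags behind message recovery, and low serum plus cyclic AMP should slow division during the second half. More importantly, recovery would make the knockdown cells resemble controls. It could shrink your difference, but would hardly create it. Blots from parallel wells at 48 and 96 hours will document how much depletion you had.

Next, follow the nuclei to the final count. If knockdown left fewer cells in contact, or made syncytia detach during washing and fixation, the percentage could fall without a direct effect on fusion. Selective detachment would have to remove about half of the syncytial nuclei to turn 40% into 25%, and a density effect would probably also need to be substantial. Nothing you describe suggests either, and total nuclei per field in your existing images will help check both.

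Finally, the score treats absent desmosomal borders as fusion. If knockdown simply weakened that staining, unfused cells would look fused, which is opposite to your result. Two different validated siRNAs giving the same answer also make a sequence-specific off-target effect unlikely.

You could conclude that lowering caveolin-1 reduces syncytialisation in cyclic AMP-treated BeWo cells, by 15 percentage points or about 38% relative to control, supporting a role for caveolin-1 in promoting that process. Compare the vehicle wells to establish how much of the effect concerns induced versus spontaneous fusion. The remaining 25% does not show that fusion can proceed without caveolin-1, since knockdown is partial, and the experiment does not distinguish an effect on differentiation signalling from one on membrane merger itself.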